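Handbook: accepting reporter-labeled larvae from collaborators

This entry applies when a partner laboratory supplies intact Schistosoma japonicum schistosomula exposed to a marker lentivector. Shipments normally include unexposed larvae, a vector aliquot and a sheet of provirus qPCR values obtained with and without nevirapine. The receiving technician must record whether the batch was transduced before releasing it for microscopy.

Rejecting a shipment because nevirapine made no difference could waste transduced larvae. In intact S. mansoni schistosomula, even drugs needing no activation can leave the signal unchanged despite integration. That evidence is limited and may not extend to S. japonicum.

1. Compare matched doses of DNase-treated vector, active and heated (65°C, two hours). Signal that survives heating suggests carryover.
2. Sequence junctions for the vector's terminal CA directly joined to host DNA, because heat sensitivity alone cannot establish insertion.
3. Accept batches with heat-sensitive signal and authentic junctions.
4. Compare drug-treated and untreated values in verified batches to learn this species' sensitivity.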